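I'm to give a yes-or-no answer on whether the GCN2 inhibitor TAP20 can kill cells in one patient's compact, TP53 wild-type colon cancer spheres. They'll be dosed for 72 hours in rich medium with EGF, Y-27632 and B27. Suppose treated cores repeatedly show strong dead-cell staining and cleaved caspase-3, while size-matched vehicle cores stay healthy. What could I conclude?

Cores can die spontaneously, but healthy controls of equal size would exclude that explanation. I also notice a survival supplement in a death assay, which can make sensitive cells seem resistant. Y-27632 can hide this killing entirely, though reports are mixed, so a negative would need checking with and without it. My supposed result, however, is positive. Any protection would mean that I had underestimated the killing, and the answer would still be yes.

I'd need no washout arm, no ATF4 test to explain a failure, and no glutamine restriction with its disputed effects. I'd quantify core and rim staining against vehicle as usual, and report that TAP20 kills core cells in this patient's spheres within 72 hours in medium containing Y-27632.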